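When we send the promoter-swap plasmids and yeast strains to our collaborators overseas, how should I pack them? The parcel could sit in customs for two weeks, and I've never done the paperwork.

Send both dried on sterile filter paper at ambient temperature, since dry ice would be gone within days. For each plasmid, spot about 1 µg inside a pencilled circle, dry it and bag it separately. For yeast, put a thick suspension of fresh cells on the paper, dry it aseptically and wrap it in sterile foil. Add screw-cap agar slants as backups, using medium that keeps any essential swapped gene switched on. Seal these in a leakproof secondary container with absorbent, inside a rigid box.

Contact your shipping or biosafety office now, and ask your collaborators whether they need an import permit. Ordinary laboratory yeast is not classed as infectious, but engineered strains may need to travel as UN3245 under IATA Packing Instruction 959. Purified plasmids generally aren't dangerous goods. Ask your technology transfer office about a material transfer agreement and export checks.

Include three copies of a pro forma invoice with an accurate description and nominal value, a signed letter describing the contents as nonpathogenic, genetically modified research material, and any permits. Ship on a Monday and email copies with the tracking number.

Enclose genotypes, maps and recovery instructions. They should soak each plasmid spot in 50 µL of TE and transform E. coli, and lay the yeast filters on permissive plates.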